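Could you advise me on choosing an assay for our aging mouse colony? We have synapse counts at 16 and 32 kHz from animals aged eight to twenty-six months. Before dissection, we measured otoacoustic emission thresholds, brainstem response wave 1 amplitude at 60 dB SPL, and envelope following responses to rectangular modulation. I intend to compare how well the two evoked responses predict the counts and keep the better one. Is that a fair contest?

Yes, go ahead. With diffuse age-related loss, this comparison shortchanges the brainstem response when wave 1 is taken only at a high level such as 80 dB SPL. Yours was taken at 60, so that handicap is absent.

Regress counts on each response separately, including frequency-matched emission thresholds. Compare root-mean-square errors using identical repeated ten-fold splits, keeping each mouse's data together. Check that the models beat both an intercept alone and emissions alone. Then take the ranking at face value, within its uncertainty, and choose the more convenient assay if they tie.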